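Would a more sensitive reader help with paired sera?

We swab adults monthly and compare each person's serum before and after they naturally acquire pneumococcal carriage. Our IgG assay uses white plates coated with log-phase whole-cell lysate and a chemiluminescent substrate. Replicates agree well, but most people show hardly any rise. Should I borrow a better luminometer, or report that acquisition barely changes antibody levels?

Try a second coating first. No reader can detect antibodies whose targets are missing from the well. Pneumococci colonize as aggregates and biofilms, and log-phase lysate can underrepresent the proteins they make there. That can flatten a rise within one person just as it can hide a difference between groups.

Choose a strain that forms strong biofilms by crystal violet staining, because a weak former offers little advantage. Collect the washed adherent layer from an undisturbed 24-hour dish culture, and harvest broth cells at an optical density of 0.3–0.5. Lyse them identically, match protein by BCA, and coat each at 2 µg/mL.

Run both visits against both lysates on one plate, with negative controls, at a dilution that does not saturate the assay. Report the change on each coating and each sample's background-corrected biofilm-to-broth ratio, distrusting ratios with tiny denominators.

Human evidence is sparse, so let your own pairs show the size of the gap. Flat readings on both coatings would make your conclusion more credible.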